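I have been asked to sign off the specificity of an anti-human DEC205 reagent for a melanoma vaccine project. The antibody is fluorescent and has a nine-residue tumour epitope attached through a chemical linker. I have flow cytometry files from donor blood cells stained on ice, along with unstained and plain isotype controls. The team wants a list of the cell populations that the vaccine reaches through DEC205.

My files cannot answer that, because neither control carries the epitope. A coupled minimal peptide can itself bind dendritic cells, even cold, so I could end up listing cells that lack DEC205. The evidence is thin and concerns one epitope in mice, so I must test ours.

Above all, I need an isotype carrying a similar amount of our peptide. I will titrate it, the vaccine and peptide-free anti-DEC205 over 0.3–120 nM on receptor-high and receptor-low cells, then work below saturation.

Fifteen minutes before staining, I will add unlabelled anti-DEC205 at 100 µg/ml, free unlabelled peptide at 15 µM, both or neither. Each population's median fluorescence gives me the fraction blocked, (unblocked − blocked)/(unblocked − background).

If free peptide removes most isotype conjugate staining but only some vaccine staining, the epitope is binding. I would then request a genetic fusion to full-length antigen, or failing that a longer peptide. I will sign off once receptor blockade abolishes staining and the matched isotype sits near background.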